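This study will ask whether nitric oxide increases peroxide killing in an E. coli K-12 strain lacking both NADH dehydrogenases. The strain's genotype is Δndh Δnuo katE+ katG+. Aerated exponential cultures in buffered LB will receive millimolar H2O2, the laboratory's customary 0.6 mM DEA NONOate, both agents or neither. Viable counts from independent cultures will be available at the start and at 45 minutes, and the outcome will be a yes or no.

The customary donor dose gives false negatives in catalase-deficient cells at submillimolar peroxide. This strain retains both catalases, and high and low donor doses both sensitize it at 45 minutes, so the question requires no reduced-dose arm.

We will express each final count as a fraction of its starting count and multiply the two single-agent fractions to obtain expected survival. Sensitization will be declared if survival under the combination is below that value by more than the variation among replicates. The study will proceed at 0.6 mM.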